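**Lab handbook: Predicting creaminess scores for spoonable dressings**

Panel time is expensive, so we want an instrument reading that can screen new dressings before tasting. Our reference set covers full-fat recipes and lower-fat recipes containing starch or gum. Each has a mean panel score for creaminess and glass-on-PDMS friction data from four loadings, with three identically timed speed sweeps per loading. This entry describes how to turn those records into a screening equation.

1. **Retain sweep 1.** It describes nearly intact dressing. Thickened, lower-fat recipes can approach full-fat friction once sheared, so treating this sweep as running-in may remove the contrast your equation needs.
2. **Build three separate predictor curves per dressing.** At each speed, add the four loadings' friction coefficients for sweep k and divide by four. Averaging across sweep numbers would blend different stages of breakdown.
3. **Correlate creaminess with friction at every speed, sweep by sweep.** Use one point per dressing. Include the later sweeps, because worked material may also relate to perception, and no sweep is known to represent the mouth best.
4. **Fit the equation at a promising sweep and speed.** Use creaminess = a + b × mean friction, and record both settings, because the coefficients apply only to that state of the sample.
5. **Validate on new dressings before screening.** The best of many correlations usually looks stronger than it is, especially among related recipes tested without saliva. Reproduce the preceding sweeps and rests so that new samples are equally worked.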